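Mitochondrial enrichment is meant to make scarce signals easier to detect. In flies lacking parkin, however, it conceals most of the build-up of a damage marker, probably because the swollen, broken mitochondria bearing it separate into the waste.

Precipitating serum proteins is likewise meant to improve metabolite analysis, yet can weaken signals, probably because protein-bound compounds sink with the pellet. Both cleanups appear to select against the very material being sought.

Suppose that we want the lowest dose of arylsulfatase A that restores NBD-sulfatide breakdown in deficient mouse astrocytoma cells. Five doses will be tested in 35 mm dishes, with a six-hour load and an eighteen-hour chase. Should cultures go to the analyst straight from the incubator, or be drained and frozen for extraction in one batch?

Draining is a fractionation too, with the medium in place of the rejected pellet. Because these cells export most of their labelled products, drained dishes would understate turnover and exaggerate the dose required. Detergent helps with the flies and acid with the serum, but no treatment of the cells can recover what has already left them.

Send the complete cultures, and have the chase medium extracted on C18 for thin-layer chromatography. To detect weak rescue, load the anionic lipid with a DNA transfection reagent, which delivers three to four times as much as albumin. For each dish, dissolve 5 nmol in 1.5 µL methanol and combine it with 1.5 µL FuGENE HD.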